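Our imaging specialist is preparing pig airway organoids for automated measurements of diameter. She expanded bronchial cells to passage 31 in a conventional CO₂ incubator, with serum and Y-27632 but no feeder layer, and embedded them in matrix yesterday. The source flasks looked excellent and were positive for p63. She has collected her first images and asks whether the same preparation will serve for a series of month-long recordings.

Organoid growth curves arise from cells that first multiply in flasks and then must hold together while differentiating. After about thirty passages at atmospheric oxygen, even excellent-looking cells yield organoids that almost always disintegrate, and reducing oxygen after embedding does not prevent it. She should grow a fresh isolate entirely at 2% O₂, then differentiate the organoids at atmospheric oxygen without withdrawing Y-27632. Because the evidence is limited and late cultures vary, she should confirm that one plate at her working passage stays intact for the month before booking the series.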